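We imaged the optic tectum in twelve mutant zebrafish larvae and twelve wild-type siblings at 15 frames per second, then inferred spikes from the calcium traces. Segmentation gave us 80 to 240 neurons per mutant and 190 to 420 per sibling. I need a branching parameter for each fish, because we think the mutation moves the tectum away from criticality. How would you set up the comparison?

Calcium data arise by summing a fixed set of neurons' spikes into slow frames. That combination can make multistep regression underestimate m, severely below roughly 100 neurons, so your mutants could falsely look less critical. For each fish, draw random subsets of several sizes, regress summed activity A(t+k) on A(t), and fit the slopes to b·m^k. Plot m against count. Blind to genotype, choose one count where the curves flatten, provisionally 125 or more, and average repeated draws there. Report fish excluded for having fewer. Matching is an untested precaution, so check other counts too.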